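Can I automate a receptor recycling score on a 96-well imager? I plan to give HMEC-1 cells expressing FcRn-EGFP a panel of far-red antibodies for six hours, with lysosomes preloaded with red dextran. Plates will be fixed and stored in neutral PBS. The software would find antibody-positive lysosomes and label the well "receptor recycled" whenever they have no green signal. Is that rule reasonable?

No, that rule can mislabel wells. In these cells, FcRn-EGFP can be invisible in antibody-containing dextran lysosomes despite fixation and neutral buffer, while permeabilized cells show it in LAMP-1 compartments. Leftover acidity might be responsible, or LAMP-1's inclusion of late endosomes might be. Automation removes neither possibility.

After fixing, give the wells 0.25 mg/mL saponin in neutral PBS for 20 minutes, stain for LAMP-1, and image in neutral buffer with no-ligand and untransfected controls. Segment on LAMP-1, report GFP in "late endosomes/lysosomes", and delete the rule equating darkness with recycling.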